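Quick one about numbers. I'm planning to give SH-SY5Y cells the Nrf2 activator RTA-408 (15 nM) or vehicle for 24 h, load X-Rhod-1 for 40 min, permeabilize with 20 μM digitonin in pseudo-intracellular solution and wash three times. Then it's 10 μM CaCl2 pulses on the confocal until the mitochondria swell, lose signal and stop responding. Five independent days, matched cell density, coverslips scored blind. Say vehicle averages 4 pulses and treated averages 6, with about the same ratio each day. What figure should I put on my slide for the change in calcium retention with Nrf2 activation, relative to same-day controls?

Your readout is the calcium challenge tolerated before the mitochondria fail, so four and six pulses correspond to nominal cumulative additions of 40 and 60 μM. The bath holds much of that calcium, which means you can't convert it to an absolute amount stored. With the same buffer, volume and pulse timing, though, it is a reasonable relative index of retention. Whole pulses make it coarse, so it only merits a round figure.

I did consider whether RTA-408 could act directly on the permeability transition pore, since it is an electrophile and the pore is sensitive to thiol modification. To explain your result, it would need to inhibit the pore substantially at 15 nM and keep doing so after dye loading, permeabilization and three washes. That is unlikely. Its thiol binding is reversible, and direct mitochondrial effects of these triterpenoids generally need much higher concentrations and tend to impair function. Low nanomolar exposure for 24 hours fits Keap1 inhibition and Nrf2-driven expression well.

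Put about a 50% increase, or 1.5 times the same-day vehicle control, on the slide. Label it "calcium retention (pulses to permeability transition) with the Nrf2 activator RTA-408", and show the five daily ratios.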